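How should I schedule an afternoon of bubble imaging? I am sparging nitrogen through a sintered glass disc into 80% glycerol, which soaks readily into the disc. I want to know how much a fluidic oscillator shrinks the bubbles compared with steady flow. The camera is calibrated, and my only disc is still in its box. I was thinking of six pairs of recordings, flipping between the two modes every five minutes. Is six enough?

Order matters more than number. Take all six steady recordings, once size has settled, before that disc ever sees oscillation. Then take the oscillatory six at matched outlet flow. Tune the oscillator with the vessel isolated.

In viscous, wetting liquids, oscillation can leave later steady bubbles a quarter to nearly half smaller, probably by pulling liquid into the pores. This lasts half an hour, possibly until the disc is dried, so flipping modes would understate the benefit. Evidence is limited, so check by finishing with extra steady recordings, kept separate from your baseline.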